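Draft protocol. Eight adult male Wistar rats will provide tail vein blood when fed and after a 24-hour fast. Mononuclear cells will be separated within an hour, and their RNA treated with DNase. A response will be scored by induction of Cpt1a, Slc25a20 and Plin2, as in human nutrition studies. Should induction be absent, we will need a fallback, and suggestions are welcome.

Comments. The scoring rule is imported from one species into another. Related animals can regulate the same genes differently, so an imported rule may reject a treatment that has worked.

Here, human PPARα markers could lead you to discard sound rat samples or lengthen the fast needlessly. Mice give grounds for suspicion: after 24 hours, their mononuclear cells can show no clear rise in Cpt1a or Slc25a20 and a fall in Plin2, while repression of the SREBP-1 pathway reveals the response. The cause is unknown, reports conflict, and rats may follow either pattern. The fallback should find out which.

1. Secure a fed baseline two hours after lights-on, and match that hour for the fasted bleed.
2. Verify fasting through weight, glucose, insulin and β-hydroxybutyrate.
3. Pilot Srebf1, Insig1 and Scd1 beside the drafted genes, checking that each is measurable in fed cells.
4. If rats resemble mice, these three should decrease. If they do so in verifiably fasted animals, adopt that decrease as your criterion.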